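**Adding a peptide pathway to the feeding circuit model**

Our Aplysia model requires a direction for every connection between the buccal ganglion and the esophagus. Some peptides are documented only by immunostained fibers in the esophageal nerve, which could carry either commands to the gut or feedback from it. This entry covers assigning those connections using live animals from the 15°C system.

1. Under anesthesia, knot silk around one esophageal nerve firmly enough to sever its axons. Spare the other nerve, which supplies the normal staining level.
2. **Close the wound and allow three full days before fixation.** Transport speeds predict overnight accumulation, but none may develop. What reveals direction is a slower disappearance of peptide from disconnected axons, probably as they degenerate. One or two days is too soon to trust.
3. Immunostain both nerves and judge each tied segment against the spared nerve, because the brighter segment may simply be normal.
4. Enter a mostly peripheral origin if the ganglion segment has dimmed, or a mostly central origin if the gut segment has. Leave unchanged cases unassigned, since a guess could reverse the connection.
5. Mark the entry provisional until biocytin backfills reveal peptide-positive cell bodies. Remaining fibers could run the other way, and origin alone does not establish function.
6. Include a longer survival time when possible, because this schedule has only qualitative support from a single peptide.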